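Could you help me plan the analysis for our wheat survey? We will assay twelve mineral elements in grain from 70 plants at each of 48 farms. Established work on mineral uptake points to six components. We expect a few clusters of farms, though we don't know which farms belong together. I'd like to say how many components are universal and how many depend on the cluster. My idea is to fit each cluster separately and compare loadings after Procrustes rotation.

Fit the farms in one model, using common and cluster-specific simultaneous component analysis. With partial sharing and moderate noise, your Procrustes comparison would put about three in four exactly shared components below the usual .95 congruence. Even rotation to maximal congruence would miss about half.

1. Fix the total at six. This knowledge is your greatest advantage. Expect to count shared components correctly nearly nine times in ten with the right total, but only about half the time if a scree test supplies it. These rates apply to simulated data that follow the model, with dimensions much like yours and 20–40% noise.
2. Centre and scale each element within each farm.
3. Choose the number of clusters by a scree test on models in which nothing is shared, and hold it fixed.
4. Set up models with one through six specific components. Common components have identical loadings on all farms, while specific loadings vary between clusters. Within each farm, keep scores uncorrelated and of unit variance.
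5. Fit each model by cycling through least-squares updates of scores, loadings and farm assignments until convergence. Start from 25 random partitions and from the all-specific solution's partition, and retain the best. Using both kinds reduces local minima.
6. Rotate the common loadings and the specific loadings separately.
7. Write R(s) for the variance explained with s specific components. Find which s from two to five maximizes [R(s)−R(s−1)]/[R(s+1)−R(s)].
8. Add the all-common model and plot all seven values, since the ratio cannot reveal an answer at the ends. A curve still climbing strongly at six gives no support for sharing.

Mistakes tend toward declaring too much shared, especially if clusters have similar but distinct uptake patterns, so avoid the word identical in your conclusions. If freeing the remaining common components adds little fit, report those as the patterns shared across farms.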